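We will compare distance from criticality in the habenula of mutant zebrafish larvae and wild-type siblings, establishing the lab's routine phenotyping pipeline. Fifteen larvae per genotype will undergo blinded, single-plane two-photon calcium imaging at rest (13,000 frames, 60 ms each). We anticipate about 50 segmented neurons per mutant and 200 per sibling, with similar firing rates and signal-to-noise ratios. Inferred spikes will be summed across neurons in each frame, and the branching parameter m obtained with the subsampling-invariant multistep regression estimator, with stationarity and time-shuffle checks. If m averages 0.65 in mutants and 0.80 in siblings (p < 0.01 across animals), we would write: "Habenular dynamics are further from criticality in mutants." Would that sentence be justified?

Let's start with what those numbers mean in time. At 60 ms per frame, m values of 0.65 and 0.80 correspond to decay times of about 140 and 270 ms. Each recording lasts 13 minutes, or thousands of decay times, so length isn't the problem. Your stationarity checks address drift, and similar rates and signal-to-noise ratios argue against mutants simply giving poorer traces.

That leaves 50 neurons against 200. The estimator is meant to handle this, because subsampling scales the autocorrelation by the same factor at every nonzero lag and leaves its decay alone. But that requires the sampling noise to have no memory from frame to frame. Would that hold here? Spike inference tends to smear events over neighbouring frames and leave some indicator decay behind, and cells can also burst on their own. Each neuron therefore probably brings a private autocorrelation, on roughly the timescale you're fitting.

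Now think about summing them. The private contribution grows with the number of neurons, while the shared contribution grows roughly with its square. With an illustrative pairwise correlation of 0.01, shared activity makes up about a third of the variance at 50 neurons and two thirds at 200. If the private component decays faster, a single exponential will return a lower m for the smaller population, even with identical circuit dynamics. That's the very direction you anticipate.

Would your checks catch it? Shuffling time destroys both components, so it passes either way. Matching signal-to-noise per cell doesn't match the mixture in the sum, and a bias that follows genotype can easily give p < 0.01. However, the explanations do separate when you count equal numbers of cells. A real difference should persist, whereas this artefact should pull siblings down towards 0.65.

So the sentence wouldn't yet be justified. Have the pipeline repeatedly draw the same number of neurons from every larva, about 50, then refit and compare each animal's average m. Write the sentence only if the gap survives, and report the matched values.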